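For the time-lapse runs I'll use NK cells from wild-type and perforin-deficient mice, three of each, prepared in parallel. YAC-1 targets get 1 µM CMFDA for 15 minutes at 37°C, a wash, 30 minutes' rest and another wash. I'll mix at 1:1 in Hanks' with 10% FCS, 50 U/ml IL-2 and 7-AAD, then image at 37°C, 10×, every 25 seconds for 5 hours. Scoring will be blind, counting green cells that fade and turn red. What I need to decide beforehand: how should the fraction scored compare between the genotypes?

Your score depends on a target losing membrane integrity, so that green dye escapes and 7-AAD enters. NK cells do this to YAC-1 mainly through perforin and granzymes, while death-receptor killing is slower and contributes little over five hours. The question is whether anything else in the dish could close that gap.

CMFDA reacts with cellular thiols and can generate reactive oxygen under illumination, and you will take about 720 frames. It could therefore kill some targets itself. However, 1 µM for 15 minutes is a light load, the rest and second wash remove unreacted dye, and illumination at 10× is usually gentle. Any toxicity would affect both genotypes equally and would have to kill a large share of targets to hide the difference. I would roughly expect a background of a few percent to ten percent, which a target-only well imaged identically will show. Bleaching alone won't score, because you also require red nuclei.

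The 7-AAD deserves a thought because it is an actinomycin derivative present throughout. If it entered live cells, it could inhibit transcription and sensitise targets to TNF or Fas ligand, helping the knockouts kill. But intact membranes largely exclude it, and wild-type killing uses preformed granules, so a substantial effect is unlikely.

Hanks' is a lean medium, but with 10% serum it should support five hours, provided it is the usual formulation with calcium, which perforin needs, and its bicarbonate suits your chamber's atmosphere. IL-2 supports both preparations and cannot replace perforin over this interval.

You should expect a clearly higher fraction of targets to fade and turn red with wild-type NK cells. The perforin-deficient cells should still form contacts, but their scored fraction should sit at or slightly above the target-only background, with perhaps a few late deaths. The plan supports that comparison as it stands.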